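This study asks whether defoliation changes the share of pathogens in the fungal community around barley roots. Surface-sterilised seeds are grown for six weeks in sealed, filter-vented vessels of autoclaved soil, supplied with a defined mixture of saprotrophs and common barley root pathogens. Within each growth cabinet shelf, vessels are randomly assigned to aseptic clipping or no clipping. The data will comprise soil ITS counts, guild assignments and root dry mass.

The summed pathogen share will be the primary response. Such a sum can mislead when pots acquire another host, such as moss outdoors, whose parasites are counted along with those of the crop. These vessels are sealed and start with sterile soil, so barley is the only plant present and the pathogens are known to infect it. No search for other hosts or refitting on that account is needed.

For each vessel, we will divide pathogen reads by total fungal reads. We will model this proportion by beta regression, with clipping and shelf as predictors and the vessel as the unit of replication. The clipping effect will be reported with its 95% confidence interval. Individual genera will be secondary responses, tested with negative binomial models that account for sequencing depth, with false discovery rate correction.

A difference will be read as a change in the relative abundance of barley pathogens. Root mass will then help us decide whether to follow up tissue supply or induced defences first.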